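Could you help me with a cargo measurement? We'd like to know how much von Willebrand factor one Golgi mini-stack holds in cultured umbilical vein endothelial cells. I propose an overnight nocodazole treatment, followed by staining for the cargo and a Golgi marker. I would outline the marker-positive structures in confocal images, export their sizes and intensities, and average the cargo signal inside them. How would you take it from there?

Call that average "cargo per object." After nocodazole, endothelial mini-stacks can occur in twos, so treating every outline as one stack misses stacks and exaggerates each one's load. How often this happens isn't settled, and laboratories get different results, so apply no standard factor.

To reach a per-stack figure, plot length against Golgi-marker intensity in your cultures. Inspect structures with about double both values by super-resolution. If they are pairs, try counting those as two and dividing total cargo by the new count, treating the result as an estimate. Otherwise, keep the per-object label.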